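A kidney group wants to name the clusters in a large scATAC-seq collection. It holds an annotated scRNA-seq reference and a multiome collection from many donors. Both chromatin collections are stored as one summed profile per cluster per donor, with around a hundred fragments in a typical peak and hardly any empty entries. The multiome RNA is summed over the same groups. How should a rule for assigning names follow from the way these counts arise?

Sequencing samples fragments from accessible DNA. If a profile contains N fragments and a fraction p is expected in some peak, that peak's count is roughly Poisson with mean λ = Np. Its chance of being zero is exp(−λ), and its relative sampling noise is 1/√λ.

In an individual nucleus, λ is usually far below one, so noise exceeds the mean. Adding m similar regions cuts relative noise by √m. This is the likely reason that gene activity scores can transfer labels better than peaks, even when paired data make shared features unnecessary.

Here, however, λ is about 100 in both collections. Zeros from sampling are negligible, and relative noise is about a tenth. Summing over cells has already removed the sparsity, so there is little reason to give up distal enhancers. Proceed with peaks.

1. Use one peak set and one normalization for the paired and unknown profiles, giving Z_paired and Z_query. Normalize both RNA datasets consistently over shared genes, giving X_ref and X_paired.
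2. Encode the K reference types in a matrix Y, with +1 for a cell's own type and −1 elsewhere.
3. Because labels are known only for RNA, first fit Y ≈ X_ref B by partial least squares. Start with K components and tune by cross-validation.
4. Calculate X_paired B and rescale its columns to comparable ranges, giving S. Leave these scores continuous to preserve degrees of resemblance.
5. Each row of S also describes the chromatin of the same cells, so fit a second partial least squares model, S ≈ Z_paired C.
6. Calculate Z_query C, rescale it likewise and name each profile by its largest score.

To check the rule, withhold multiome donors and predict their profiles from accessibility alone. Compare with their RNA-based identities, averaging the error rate across types.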